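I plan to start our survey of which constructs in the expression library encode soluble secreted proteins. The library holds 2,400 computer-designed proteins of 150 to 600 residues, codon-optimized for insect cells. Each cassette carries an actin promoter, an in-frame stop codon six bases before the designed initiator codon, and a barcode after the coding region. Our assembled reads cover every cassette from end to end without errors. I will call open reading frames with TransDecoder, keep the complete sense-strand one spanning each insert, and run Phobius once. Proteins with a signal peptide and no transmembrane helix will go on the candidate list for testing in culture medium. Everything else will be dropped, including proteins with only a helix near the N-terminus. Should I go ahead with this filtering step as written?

The main way this filter could fail is by giving Phobius the wrong N-terminus. TransDecoder can extend a reading frame upstream of the intended start, which could bury a signal peptide or cause the frame to be labeled partial. Here, the in-frame stop six bases before the initiator blocks extension into the promoter, so the designed start should be recovered.

Truncation and frameshifts are excluded by the error-free, end-to-end assemblies. The shortest proteins, at 150 residues, exceed the default 100-residue minimum, and keeping the complete sense-strand frame spanning the insert removes antisense and incidental calls. The barcode follows the coding region, so it cannot alter the signal peptide. Designed proteins might score unusually for coding potential, but TransDecoder trains on the supplied sequences, and these long frames share the same codon optimization.

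Dropping proteins with only an N-terminal helix deserves the most thought, because signal peptides and membrane anchors both have hydrophobic cores. A predictor that models only transmembrane helices would confuse them often. Phobius, however, weighs the two as competing explanations, so a helix call already means that an anchor fits better than a cleaved signal. Some borderline proteins may be misclassified, but nothing stated suggests a systematic loss, and true anchors would keep proteins out of the medium. Running Phobius again would add nothing, since it is deterministic.

Finally, a signal peptide does not guarantee folding or export, but the planned test in culture medium addresses that directly.

Go ahead with the filter as written. It is very likely to recover the intended proteins and should give a list strongly enriched for soluble secreted ones, subject to the ordinary errors of prediction.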